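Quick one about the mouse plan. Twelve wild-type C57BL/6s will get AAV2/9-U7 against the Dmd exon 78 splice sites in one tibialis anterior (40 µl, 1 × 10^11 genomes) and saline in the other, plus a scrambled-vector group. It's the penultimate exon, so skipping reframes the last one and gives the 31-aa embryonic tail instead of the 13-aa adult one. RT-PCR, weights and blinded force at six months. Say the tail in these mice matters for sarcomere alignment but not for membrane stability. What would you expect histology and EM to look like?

U7 exon skipping was developed largely in dystrophic muscle, so the first question is whether it relies on leaky fibres for delivery. It does not, since AAV9 transduces healthy tibialis anterior well at this dose. It does rely on episomes persisting, which favours wild-type muscle, where little fibre turnover occurs over six months.

Skipping usually restores a reading frame, whereas here it shifts one, raising the possibility of transcript decay and dystrophin loss. However, the new stop lies in the final exon, so nonsense-mediated decay is not expected, and the dystroglycan-binding region is retained. Needle injury could also mimic regeneration, but it should be confined to a track and appear in the controls too.

Under the stated assumption, histology should show largely preserved muscle with sarcolemmal dystrophin and little necrosis, inflammation, fibrosis or central nucleation beyond control levels. Some fibres should have disordered interiors, seen as uneven oxidative staining and possibly ring fibres or sarcoplasmic masses. EM should show the clearest changes, with misoriented myofibrils and irregular or out-of-register Z-lines beneath an intact sarcolemma. Saline and scrambled-vector muscles should look essentially normal. Longitudinal sections fixed at a consistent muscle length will show alignment best, and transverse sections will reveal rings.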